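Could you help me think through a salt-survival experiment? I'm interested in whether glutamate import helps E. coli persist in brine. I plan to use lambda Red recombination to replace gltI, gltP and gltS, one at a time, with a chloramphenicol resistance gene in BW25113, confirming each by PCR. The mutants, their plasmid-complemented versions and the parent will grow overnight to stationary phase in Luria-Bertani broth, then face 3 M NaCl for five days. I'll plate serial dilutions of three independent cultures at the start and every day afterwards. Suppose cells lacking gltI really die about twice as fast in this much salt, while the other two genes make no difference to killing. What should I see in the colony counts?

Let's picture log colony count against days in brine, and ask what could distort the slopes. We might worry that a deletion simply makes cells grow poorly, leaving fewer to count. But LB supplies plenty of peptides and amino acids, so losing one glutamate transporter should matter little, and overnight growth lets the strains reach stationary phase. We also divide each count by that culture's starting count, and E. coli won't multiply in 3 M NaCl. A growth defect would have to be severe enough to change the cells' physiological state or prevent visible colonies, which is unlikely here.

We should also remember that gltI leads the gltIJKL operon, so the resistance cassette could alter expression of the downstream genes. Those encode the rest of the same transporter, which already needs GltI, so this shouldn't much change the mutant's curve. It could, however, make rescue by gltI alone incomplete. If that happens, we would complement with the whole operon.

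So we should see similar starting counts, followed by a gltI curve that falls about twice as steeply on the log plot. With roughly exponential killing, the mutant's surviving fraction is the square of the parent's. For illustration, when the parent is at 10% survival, the mutant is near 1%, and when the parent reaches 1%, the mutant is near 0.01%. The gap therefore widens daily instead of staying twofold, and we should plate lower dilutions of the mutant at later times to keep it countable. The gltP and gltS mutants and their complemented versions should track the parent, while complemented gltI should return to, or towards, the parent's curve. That pattern would show that GltI helps survival in brine, consistent with a role for its glutamate and aspartate import.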